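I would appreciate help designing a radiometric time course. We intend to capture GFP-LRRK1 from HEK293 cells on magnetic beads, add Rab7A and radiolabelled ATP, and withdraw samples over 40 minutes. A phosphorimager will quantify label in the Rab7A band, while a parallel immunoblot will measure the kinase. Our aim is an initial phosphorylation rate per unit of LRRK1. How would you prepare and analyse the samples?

Start by extracting the cells in 0.3% (w/v) CHAPS with phosphatase inhibitors, and make sure none of your bead buffers contains Triton X-100. A standard 1% Triton extraction yields about as much GFP-LRRK1, but the preparation has lower kinase activity. The phosphorimager will report that deficit just as an antibody would, so you could obtain a beautifully straight time course whose slope is too shallow.

After a two-hour capture, wash with 25 mM HEPES pH 7.5 and 10 µM GTPγS, including 500 mM NaCl for two washes and 150 mM for a third. Rinse once in kinase buffer. Run the reaction at 30 °C with 1 µM Rab7A, 10 mM magnesium acetate and 1 mM ATP containing your tracer. Resuspend the beads before each withdrawal, and stop the aliquots in SDS sample buffer.

Process kinase-inactive GFP-LRRK1 identically, and include recombinant LRRK1 for reference. Fit the early linear portion of each curve, subtract the inactive control's slope, and report the remainder divided by the LRRK1 signal.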